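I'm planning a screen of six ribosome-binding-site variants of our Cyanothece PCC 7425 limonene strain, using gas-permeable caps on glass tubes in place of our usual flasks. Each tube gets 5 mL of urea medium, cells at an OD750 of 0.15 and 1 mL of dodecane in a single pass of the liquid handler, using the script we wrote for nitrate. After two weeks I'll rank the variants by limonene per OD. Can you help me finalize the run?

A ranking from that script could confuse solvent tolerance with productivity, and dividing by OD could put a stunted variant on top. Although dodecane is almost harmless to this strain on nitrate, it inhibits dilute cultures on urea. Split the script into two passes, with the solvent dispensed about 72 hours after the cells. The limonene missed in between is probably minor beside the production lost through a bad start.

1. Prepare BG-11 without nitrogen, with sodium carbonate at 3.8 mM, sodium bicarbonate at 9.5 mM and calcium chloride at 2.9 mM.
2. After two nitrate-free washes, dispense cells at an OD750 of 0.15 with 1 mM urea. Incubate at 30°C under roughly 19 µmol photons/m²/s.
3. For each variant, assign triplicate tubes to dodecane in the first pass, in the second pass or in neither. Leave the 1 mL layer on until harvest.
4. Duplicate the layout on nitrate, matching every 1 mM of urea with 2 mM nitrate.
5. Schedule 1 mM urea feeds about four days apart. Do not merge them into doses above 2 mM, which cut healthy growth short. Look for yellowing from days 7–10.
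6. Express growth in each overlaid tube as a fraction of growth without solvent for the same variant and medium. If the second-pass tubes remain inhibited, test a later pass or more starting cells.
7. Multiply the final overlay concentration by the remaining overlay volume, add any limonene taken in earlier samples, and divide by the 5 mL culture volume. Use this titer both to choose the timing and to rank variants.

Expect urea to give no more than about half the nitrate yield even after the delay. The 72-hour figure has a narrow evidence base and may not be ideal in tubes, so keep the timing controls until you have measured the benefit there.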